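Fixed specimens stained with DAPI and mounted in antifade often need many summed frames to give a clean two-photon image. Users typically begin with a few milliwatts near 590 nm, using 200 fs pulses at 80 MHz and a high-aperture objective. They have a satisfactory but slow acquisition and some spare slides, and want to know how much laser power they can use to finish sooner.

1. Set aside the cubic bleaching rule, because exponents vary between dyes. Here, expect a bleaching exponent b above 1 but at most 2, and a signal exponent s near 1.7.
2. Multiply the bleaching dose by r^(b−s) for a power ratio r, because brighter frames mean fewer frames. Tripling power speeds fading 3–9 times, rather than 27, and gives about 0.5–1.4 times the dose at equal counts. Budget for the top figure.
3. Plot signal per frame, S, against specimen power in your own mountant, since saturation above roughly 7 mW raises the cost. Flattening is saturation if signal recovers at low power.
4. Measure drift-corrected fading per frame, k, on fresh fields at three or more powers, because support for these estimates is limited. Logarithmic slopes give b and, below flattening, s.
5. Take the fastest setting with acceptable k/S, which is the bleaching cost per photon. Check matched-count images for damage and altered measurements.
6. Recalibrate for other wavelengths, dyes, mountants, pulses or live cells, because the values may not transfer.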